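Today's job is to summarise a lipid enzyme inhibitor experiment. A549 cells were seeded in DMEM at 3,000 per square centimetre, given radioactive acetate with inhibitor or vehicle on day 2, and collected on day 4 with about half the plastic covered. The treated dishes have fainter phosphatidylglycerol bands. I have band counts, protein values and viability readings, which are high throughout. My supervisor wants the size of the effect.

I will divide each dish's phosphatidylglycerol counts by its cell protein, then report the treated-to-vehicle ratio with a confidence interval across independent replicates. Culture age would worry me if these cells had sat crowded and unsplit for weeks, since A549 monolayers then lose nearly all synthesis of this lipid without any drug. But these dishes were four days old and had room to grow, so that deterioration had not set in. The ordinary comparison stands, and I can attribute the reduced labelling to the treatment without changing the harvest day.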